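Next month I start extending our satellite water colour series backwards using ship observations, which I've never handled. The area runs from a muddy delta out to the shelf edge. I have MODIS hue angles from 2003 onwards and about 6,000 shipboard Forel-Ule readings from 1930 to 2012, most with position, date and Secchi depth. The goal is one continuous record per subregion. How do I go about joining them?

Convert MODIS to Forel-Ule classes, then calibrate the two records over 2003-2012.

- Use sensor-corrected hue angles and the Novoa, Wernand and van der Woerd (2013) class limits, checking that angle conventions match.
- Screen ship positions, and plot colour against Secchi by cruise and year to expose method changes. If turbid samples (Secchi roughly 2 m or less) regularly exceed 11 only in later years, earlier crews probably carried just the Forel set (1-11), which mimics browning. Exclude those periods whole from the colour record and analyse their Secchi depths instead.
- Match within a day using 3 by 3 pixel medians, tightening to three hours near the delta.
- Fit an ordinal calibration and test it on withheld years. Expect an offset, since observers usually judged colour over a white disc.
- Model annual subregion values with season and position included, so shifting ship routes don't become trends. Show uncertainty and leave unsampled years empty.

With few matchups, calibrate on seasonal subregion means. Where there is no overlap, show the two series separately.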